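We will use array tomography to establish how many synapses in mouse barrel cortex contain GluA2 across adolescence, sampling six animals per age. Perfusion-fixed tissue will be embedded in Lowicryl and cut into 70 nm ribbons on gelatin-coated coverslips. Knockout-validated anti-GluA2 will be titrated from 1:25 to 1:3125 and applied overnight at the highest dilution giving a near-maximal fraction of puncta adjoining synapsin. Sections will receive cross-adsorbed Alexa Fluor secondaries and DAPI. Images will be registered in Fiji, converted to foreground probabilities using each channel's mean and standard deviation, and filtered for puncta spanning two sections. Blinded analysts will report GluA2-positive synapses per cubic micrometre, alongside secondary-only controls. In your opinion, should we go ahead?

Because the endpoint is an absolute count, I need the staining to find most GluA2-containing synapses as well as avoid false ones. Knockout validation supports specificity, while cross-adsorption and secondary-only controls address stray secondary binding. Lowicryl ribbons suit receptor labelling, and 70 nm sections largely remove differences in antibody penetration between ages. None of that tells me how many synapses are missed.

The titration rule matters here. The fraction of puncta adjoining synapsin measures how often a detected punctum is synaptic. As antibody is diluted, that fraction can hold steady or improve, because background fades while receptor-rich synapses remain visible. As a rough illustration, 80 synaptic puncta out of 100 score the same as 20 out of 25, although three quarters have vanished. Choosing the highest dilution with a near-maximal fraction therefore pushes towards sparse labelling, with clean images and reassuring controls.

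Would the analysis rescue this? Scaling by each channel's mean and standard deviation compensates for overall brightness, but cannot recover a synapse with no antibody bound. Requiring two sections is a sensible noise filter with adequate labelling, but compounds sparse labelling. If each section independently had a roughly even chance of showing signal, a synapse spanning two would survive only about a quarter of the time. Nor would the loss necessarily cancel across ages, since synapse size and receptor content can change during adolescence. More GluA2 per synapse could then masquerade as more positive synapses.

I think undercounting is a substantial risk, though I cannot predict its size, so I would change the dilution criterion before going ahead. Using tissue from the youngest and oldest ages, choose one dilution at which synapsin-adjacent GluA2 puncta per cubic micrometre reach a plateau, after subtracting chance overlaps estimated by shifting one channel. The adjoining fraction can remain your check on specificity.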